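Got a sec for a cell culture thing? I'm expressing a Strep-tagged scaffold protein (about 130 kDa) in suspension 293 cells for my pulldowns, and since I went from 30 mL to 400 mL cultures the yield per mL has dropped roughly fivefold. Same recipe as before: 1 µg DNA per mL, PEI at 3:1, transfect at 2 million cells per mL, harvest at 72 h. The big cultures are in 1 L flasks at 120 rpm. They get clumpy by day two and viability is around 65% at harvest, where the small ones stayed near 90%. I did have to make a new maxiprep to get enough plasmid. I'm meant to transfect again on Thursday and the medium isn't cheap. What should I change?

My best bet is poor gas exchange and mixing, since 400 mL in a 1 L flask at 120 rpm is quite full. The new maxiprep is the next suspect.

1. Drop to 200 to 250 mL per 1 L flask, or put 400 mL in a 2 L flask, with vented caps. About 120 rpm suits a 25 mm orbit, while a 19 mm orbit may need 130 to 140.
2. Test the maxiprep today in 30 mL cultures against the old prep or another trusted plasmid. If only the new prep hurts viability by 48 h, remake it with an endotoxin-free kit. Run a gel too, because RNA contamination inflates the apparent concentration.
3. Check that complex formation scaled properly. Dilute DNA and PEI separately, using 5 to 10% of the culture volume in total, mix promptly, wait 10 to 15 minutes and add while swirling.
4. Use cells that are above 95% viable and split the day before, as it's easy to overgrow the seed when expanding.

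On Thursday, I'd run one 200 mL culture alongside a 30 mL control from the same cells and transfection mix. If only the large one suffers, it's the flask conditions, and several small flasks will tide you over. If both do, suspect the DNA, complexes or cells. Harvest at 48 h if viability is heading below 80%.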